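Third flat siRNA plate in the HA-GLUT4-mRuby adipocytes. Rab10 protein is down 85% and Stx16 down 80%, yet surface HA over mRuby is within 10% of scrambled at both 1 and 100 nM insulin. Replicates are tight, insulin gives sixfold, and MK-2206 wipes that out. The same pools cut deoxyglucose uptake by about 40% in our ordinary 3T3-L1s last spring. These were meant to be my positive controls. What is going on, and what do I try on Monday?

My best bet is the reporter line. Tagged GLUT4 can miss knockdowns that affect endogenous GLUT4, even at near-endogenous expression, so a dimmer line may not help. The reason is unclear. MK-2206 only shows that the response needs Akt.

On Monday, transfect reporter and parental cells side by side and confirm equal depletion. At 0, 1 and 100 nM insulin, measure surface HA in reporters and surface endogenous GLUT4 in parentals (LM048 antibody, live, cold and glucose-free, then fix). Co-stain surface transferrin receptor in both. Without LM048, use plasma membrane fractionation plus deoxyglucose uptake.

If GLUT4 responds only in parentals while transferrin receptor behaves alike in both, switch to parentals and retest your negatives. If neither line responds, try fresh siRNA and a longer knockdown.

Meanwhile:

- Examine HA and mRuby separately. Stx16 depletion can lower total GLUT4, which the ratio hides.
- Bin cells by mRuby intensity. A defect only in dim cells suggests overexpression contributes.
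- Stain for the targets, since bulk blots may not represent the adipocytes you score.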